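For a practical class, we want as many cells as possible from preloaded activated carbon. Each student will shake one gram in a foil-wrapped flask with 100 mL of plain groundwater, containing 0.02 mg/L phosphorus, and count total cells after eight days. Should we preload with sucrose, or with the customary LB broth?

Favouring a rich medium in a small vessel makes me pause, because an underfed test can hide real ability. Bacteria that repel fly larvae on nutrient agar fail to do so on plain agar, probably for lack of food. Sucrose likewise looks poor in flasks, yet can beat LB in columns, probably because flow keeps delivering minerals.

But flasks mislead only when the eventual use has a better supply, and your flask is the eventual use. Its entire phosphorus supply is 0.002 mg, against roughly 0.26 mg needed for a sugar preload. LB brings its own nitrogen and phosphorus, and is the right choice for closed, unsupplemented batches. Load about 10 mg of LB carbon per dry gram, rinse briefly and proceed.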